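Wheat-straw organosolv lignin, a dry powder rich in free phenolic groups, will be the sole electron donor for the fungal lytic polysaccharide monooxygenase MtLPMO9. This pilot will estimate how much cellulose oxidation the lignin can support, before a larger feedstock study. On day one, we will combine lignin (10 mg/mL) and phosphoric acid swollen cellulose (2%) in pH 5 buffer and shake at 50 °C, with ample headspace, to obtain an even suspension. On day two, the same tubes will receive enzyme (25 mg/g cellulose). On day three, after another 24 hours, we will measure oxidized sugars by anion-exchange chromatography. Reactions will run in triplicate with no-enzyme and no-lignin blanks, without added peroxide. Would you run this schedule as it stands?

Let's see whether there is enough donor first. At perhaps 2 mmol of phenolic groups per gram, you have around 20 mM, against 0.5 mg/mL of enzyme, or roughly 15 to 20 µM. That looks ample, although much of the lignin will stay undissolved at pH 5, and a small, soluble, easily oxidized fraction probably does much of the work. Leaving out peroxide is reasonable too, since lignin can reduce oxygen and supply the peroxide the enzyme uses.

But that chemistry doesn't wait for the enzyme. On day one, the lignin is already wet, at 50 °C and shaking under plenty of air. By the time the enzyme arrives, it has had as long to react as it gets in the assay itself.

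Could that be too slow to matter? Phenols do autoxidize slowly at pH 5, so I wouldn't expect the whole pool to be exhausted. Still, the best reductants would go first, helped by any trace metals. Oxidizing just 1% of the phenolics could also make 100 to 200 µM peroxide, with no enzyme there to consume it. Some would decompose, but whatever remained would meet the enzyme all at once. With 2% cellulose protecting the enzyme, that could drive a burst of product, while a larger dose could inactivate some of it. So stored peroxide could push your 24-hour yield up, and spent donor or damaged enzyme could pull it down, though labs have had mixed results on whether pre-incubating lignin really costs any yield. I can't tell which would win, and there's no reason they should cancel.

Would the blanks tell us? The no-enzyme tubes age the same way, but have no enzyme to reveal the consequences, and the no-lignin tubes lack this chemistry altogether. The triplicates could agree beautifully while describing lignin that has been aired for a day. That would carry into the feedstock study, where different lignins may age at different rates. And the first day is only there for mixing, so it's cheap to keep the lignin out of it.

I'd change the schedule, then. Shake the cellulose in buffer alone overnight and keep the lignin dry until day two. Disperse it with a brief, fixed mixing step, add the enzyme straight away, and count your 24 hours from there, with the same blanks and triplicates.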